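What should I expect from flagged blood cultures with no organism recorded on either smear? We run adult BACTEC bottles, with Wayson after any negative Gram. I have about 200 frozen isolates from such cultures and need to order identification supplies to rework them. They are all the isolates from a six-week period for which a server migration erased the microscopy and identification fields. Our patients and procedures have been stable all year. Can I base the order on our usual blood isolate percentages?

Your 200 isolates are everything that grew during those six weeks, whatever the smears showed at the time. The migration erased positive and negative readings alike, so visibility under the microscope played no part in choosing them. Yes, use your usual percentages.

The answer would differ if someone had read both smears and saved only the isolates from bottles in which nothing was seen. Stains miss some groups far more often than others, enough to outweigh how common they are. In such a collection, yeasts, mostly Candida albicans, may make up about half, although the evidence for that fraction is limited. You would then need each group's miss rate at each stain, and would weight its prevalence by its chance of escaping both. In your collection, every group had the same chance of losing its record, so the weights cancel.

You can plan the order in the ordinary way.

1. Pull identifications for the surrounding year, omitting the damaged period and quality control samples.
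2. Count them as the freezer collection was counted. If you saved one isolate per patient episode, remove repeats from the reference data too.
3. Divide each group's count by the total to obtain its proportion, p.
4. Multiply p by 200 for the expected number of isolates in that group.
5. Allow for chance with a margin of about 2 × √[200p(1−p)]. For example, a group at 25% gives 50 isolates, give or take about 12. This approximation is poor for rare groups and too narrow if many isolates come from the same patients, so keep some spares.
6. Check that the expected counts total 200, then add your normal allowance for controls and repeats.

You will probably find mainly staphylococci and enteric rods, if those are what you normally grow. Order yeast supplies in their usual proportion.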